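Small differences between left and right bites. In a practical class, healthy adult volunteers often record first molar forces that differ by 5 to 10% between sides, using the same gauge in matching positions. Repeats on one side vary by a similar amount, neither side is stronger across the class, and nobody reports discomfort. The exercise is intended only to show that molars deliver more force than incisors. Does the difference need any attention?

No. A 5 to 10% difference between sides is normal in healthy adults, and yours is no larger than the variation between repeats on one side. Small changes in effort and gauge placement are enough to produce it. Molars typically deliver two to four times the force of incisors, so the demonstration will be clear regardless.

Carry on as you are, averaging the two sides for each volunteer and comparing that with their incisor reading. If students ask, have them compare the side difference with the spread of their own repeats.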